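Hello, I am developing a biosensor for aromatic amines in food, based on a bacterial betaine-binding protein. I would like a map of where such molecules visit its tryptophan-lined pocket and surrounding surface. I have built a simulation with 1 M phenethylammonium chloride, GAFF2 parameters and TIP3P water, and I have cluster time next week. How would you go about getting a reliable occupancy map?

Normally one would trust the charges to spread the probes out, but screened aromatic cations may stack and distort the map. Evidence comes only from simulated isoindolinium, so test your molecule briefly first. Enduring clusters and a large ring-centre pair distribution peak at 3.5–6 Å call for a correction. Anchor an uncharged dummy in each ring's centre, starting with dummy–dummy Lennard-Jones values of Rmin = 12 Å and ε = 0.0001 kcal/mol. Switch off its interactions with everything else. Collect occupancies once that peak is gone and the curve flattens near one.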